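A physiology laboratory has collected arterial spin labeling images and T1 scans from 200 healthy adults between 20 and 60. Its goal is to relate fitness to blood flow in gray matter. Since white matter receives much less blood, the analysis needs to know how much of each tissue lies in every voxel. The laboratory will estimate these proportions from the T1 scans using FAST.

T1 intensities arise from tissue mixtures plus noise, and FAST fits them iteratively, so even initialization with MNI priors can shift its answer. Write each aligned estimate as truth + shared bias + random error. Averaging shrinks the last term but leaves the second.

Therefore, remove that source of bias first by segmenting without priors. Because anatomy changes with age, average the resulting tissue maps on decade-specific templates. Resegment with these registered priors (`-A`, `-a`), retaining them through final classification (`-P`). Other shared errors may remain, so verify against held-out manual labels.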